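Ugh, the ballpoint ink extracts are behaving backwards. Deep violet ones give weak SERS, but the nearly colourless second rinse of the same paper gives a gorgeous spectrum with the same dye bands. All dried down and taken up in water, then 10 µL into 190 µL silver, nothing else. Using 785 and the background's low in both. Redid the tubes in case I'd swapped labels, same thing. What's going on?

Your violet extracts are most likely too concentrated. Ballpoint violet dyes are cationic, and with no salt added they are also your aggregating agent. The dilute rinse probably makes small, bright clusters, while the strong extract pushes the colloid past that optimum. Dye absorption and fluorescence are unlikely explanations at 785 nm.

Dilute a violet extract 10, 100 and 1000 times in water, and add 10 µL of each to 190 µL of fresh silver, reading after the same delay. Refine around the best one, since the optimum can be narrow and too little dye will not aggregate the silver. A stronger signal on dilution confirms overloading. Compare the tubes with your good rinse to see which kind:

- If the strong mixture is less aggregated, excess dye, or ink resins and surfactants, has probably coated the particles and kept them apart. Try adding NaCl to about 10 to 20 mM after the diluted extract.
- If it turns grey or drops dark specks, it has overaggregated. Dilute further and measure sooner.

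The violet can mask these changes, so look for a long-wavelength plasmon shoulder by UV-visible if you can. Go by which tube has the strongest shoulder, because overloaded mixtures can show one too.

If no dilution matches the rinse, other ink ingredients that came off in the first extraction are probably competing for the silver. Separate the dye by TLC, or simply use the second rinse, with a blank paper extract as a control. For routine work, dilute until barely tinted.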